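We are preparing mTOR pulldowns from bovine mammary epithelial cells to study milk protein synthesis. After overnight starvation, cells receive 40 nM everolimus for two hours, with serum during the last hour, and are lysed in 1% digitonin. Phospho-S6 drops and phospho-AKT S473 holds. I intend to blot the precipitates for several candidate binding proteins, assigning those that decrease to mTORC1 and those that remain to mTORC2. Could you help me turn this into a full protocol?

A list sorted that way could put mTORC2 partners, including Rictor itself, in the mTORC1 column. Two hours of everolimus can reduce the Rictor recovered with mTOR even when AKT phosphorylation is untouched. The drug's early selectivity describes signaling, which also depends on phosphatases and feedback. It does not tell you which associations will last through extraction.

I suggest this plan.

1. Assign membership directly. Precipitate Raptor and Rictor separately from vehicle-treated cells, alongside control IgG, and probe for your candidates. This change matters most.
2. Study the drug response as a separate question, using starved cells, refed cells with vehicle and refed cells with everolimus. Feeding can itself increase association, and the starved baseline helps show whether the drug merely prevents that increase.
3. Starve for twelve hours, with drug in the final hour and throughout the hour in serum. Harvesting at the early AKT peak could miss slower changes in the complexes.
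4. Probe every mTOR precipitate for mTOR, Raptor, Rictor and the candidates on denaturing blots. Measure both phosphoproteins in the matching lysate.
5. Express each partner per unit of precipitated mTOR, then divide the everolimus value by the vehicle value. Collect at least four matched biological replicates, because modest shifts disappear in blot variation.
6. Confirm losses in the reverse direction by measuring mTOR in Raptor and Rictor precipitates, with and without drug.
7. Include sapanisertib at the lowest concentration that suppresses substrate phosphorylation. If recovery holds while phospho-AKT falls, kinase inhibition alone is unlikely to explain the everolimus effect.

Write up any decreases as lower recoverable association, without claiming that the proteins separated in the cell. The mechanism is open, and the pattern is best described in one mouse cell line. Your Rictor measurements will show whether it extends to bovine cells.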